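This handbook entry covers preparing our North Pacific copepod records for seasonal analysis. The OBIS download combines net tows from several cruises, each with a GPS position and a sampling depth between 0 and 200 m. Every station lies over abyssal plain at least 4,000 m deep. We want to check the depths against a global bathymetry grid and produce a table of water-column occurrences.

1. Compare the tow depths with the water depth. Deleting records deeper than their pixel can remove about half of a shelf compilation's depth-bearing records, probably because bottom samples lie at the cutoff. Our nets stayed kilometers above the bottom, so the ordinary filter is appropriate.

2. Extract the grid depth at each station and make both depths positive downward. Many grids store the seabed as a negative elevation, which would spoil the comparison.

3. Remove any record deeper than its pixel, and log its source. Ordinary grid error cannot bridge 3,800 m, so a failure points to a faulty coordinate or a processing mistake.

4. Label the remaining records planktonic and proceed with the seasonal analysis. No sample is close enough to the seabed for a benthic tolerance to affect its label.

5. Confirm that the number removed is zero or nearly so. Labs report differing losses from this filter, and a quick count shows whether our expectation holds for this download.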